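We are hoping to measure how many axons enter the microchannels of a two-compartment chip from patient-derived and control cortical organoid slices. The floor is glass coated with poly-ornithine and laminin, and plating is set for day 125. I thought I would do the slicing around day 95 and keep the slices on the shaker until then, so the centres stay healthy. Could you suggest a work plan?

Please move the slicing to day 125. A month on the shaker would protect the centres, but floated slices fail to attach to coated glass, even after just days. You could end up with no axons to count in either group. Fresh slices attach and send out processes. Healing of the cut surface might explain the difference, but that is untested.

Until then, culture both lines as whole organoids, and have the chips coated in time. On the day, cut 200–250 µm slices and return them to the incubator for 1–3 hours before loading. This is a routine that works in practice, and the three hours is not an established maximum. Give patient and control slices similar recovery times.

You will probably find some necrosis. In cortical organoids, the dead core tends to come away during cutting or in the following days, and the ring left behind sticks and sprouts, so load those slices too.

Record attachment after the medium change on day two, and look for outgrowth on day four. If the chips are delayed, leave the organoids whole and cut when they are ready.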